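Laboratory air contains about 0.04% carbon dioxide, and body tissue about 5%. A drug that stops the fungus Cryptococcus from making unsaturated fatty acids can fail in the first atmosphere and work in the second. The gas may remodel the fungal membrane, although this is unproven.

Now consider a thin collagen film on a large-pore membrane, used to support cultured colon lining. In air it seems unnecessary, since ordinary supports serve well. Remove oxygen from the upper surface and add bacteria, and cells on ordinary supports die or detach while those on the film persist.

Both benefits are invisible until the test includes the relevant challenge.

**Exercise**

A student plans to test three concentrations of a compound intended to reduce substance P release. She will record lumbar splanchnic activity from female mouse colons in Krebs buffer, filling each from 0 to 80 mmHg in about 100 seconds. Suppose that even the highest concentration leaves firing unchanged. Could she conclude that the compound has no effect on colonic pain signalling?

**Solution**

She has varied the dose but kept to one kind of challenge. If that challenge never makes the target important, no dose will reveal it. Her quick filling matches the tests in air, and prolonged distension matches the harsher conditions. She risks underestimating the compound, and could conclude only that it spares brief responses.

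The analogy cannot specify the stimulus that she needs. It is a particular fact about this preparation that standard ramps evoke no detectable substance P-dependent firing, whereas slow, high-pressure ones owe about a third of their response to it. Longer release time is the probable explanation.

She should record two 0–40 mmHg reference ramps at 1 mL/h, apply compound or vehicle in separate colons, and fill once to 120 mmHg at that rate, aiming for ten minutes. Firing is normalised to the second reference. A further group receives 10 µM aprepitant, which blocks the peptide's receptor, and must show reduced firing before any negative counts.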